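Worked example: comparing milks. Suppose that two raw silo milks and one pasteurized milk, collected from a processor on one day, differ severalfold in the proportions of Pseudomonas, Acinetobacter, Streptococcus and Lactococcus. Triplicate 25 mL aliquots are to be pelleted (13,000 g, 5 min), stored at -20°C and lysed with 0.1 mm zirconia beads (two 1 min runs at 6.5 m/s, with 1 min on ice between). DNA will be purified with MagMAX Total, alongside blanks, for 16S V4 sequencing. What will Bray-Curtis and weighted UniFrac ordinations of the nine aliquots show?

Both ordinations should show three distinct clusters, one for each milk, with the triplicates lying close together. Distances between milks should clearly exceed distances between aliquots of the same milk.

Bray-Curtis responds to differences in relative abundance, so severalfold shifts in four major genera give a strong signal. Weighted UniFrac also accounts for relatedness. It will separate milks most strongly where the balance shifts between the Gammaproteobacteria (Pseudomonas and Acinetobacter) and the lactic acid bacteria (Streptococcus and Lactococcus), and less strongly where one close relative replaces another. The spacing of the clusters may therefore differ between the plots.

Could bead-beating skew the profiles enough to hide these differences? Gram-positive cocci are harder to break than Gram-negative rods, so the measured proportions may depart somewhat from the true ones. To erase the separation, however, lysis would have to miss the distinguishing genera almost entirely or vary severalfold between replicate tubes. Two minutes with 0.1 mm beads is ample to recover DNA from both groups, and the short V4 target tolerates the resulting shearing. All nine aliquots also receive the same treatment, so any remaining bias acts in the same direction throughout and leaves the milks distinct.

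The aliquots will therefore group by their milk of origin, with the small scatter within each group reflecting subsampling, extraction and sequencing.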